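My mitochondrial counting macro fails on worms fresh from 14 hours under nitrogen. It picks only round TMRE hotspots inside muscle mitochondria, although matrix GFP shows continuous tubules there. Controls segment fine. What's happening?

The hotspots are most likely protein aggregates. Prolonged anoxia makes them form inside worm muscle mitochondria, even in wild type, and TMRE stains them brightly, so the cutoff keeps only those peaks. Controls work because they have few aggregates and their dye fills the network evenly. The GFP says the tubules are still there, so these counts don't show fragmentation.

Segment on GFP instead, using background subtraction, a light blur of about one pixel and a local threshold, and remove any circularity filter. Count hotspots separately per unit of tubule length. For potential, dilate them by about one optical resolution width and remove them from the mask, since they can hide depolarization, then measure median background-subtracted TMRE on single planes. Reprocess the controls the same way.

To check the spots, draw a line profile along a tubule in both channels on a single plane. If GFP peaks with TMRE, they may be local swellings with more volume. Flat GFP fits aggregates or regions of higher potential, and overlap with a tagged aggregating mitochondrial protein is the best test. FCCP should collapse the tubule signal but may not identify the spots, since aggregate staining could also depend on potential. Photobleaching a stretch of GFP and watching it refill will confirm that the matrix really is connected.

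Keep the time from nitrogen to imaging fixed and short, and take TMRE first at low power, because both reoxygenation and illumination can change the pattern within minutes.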